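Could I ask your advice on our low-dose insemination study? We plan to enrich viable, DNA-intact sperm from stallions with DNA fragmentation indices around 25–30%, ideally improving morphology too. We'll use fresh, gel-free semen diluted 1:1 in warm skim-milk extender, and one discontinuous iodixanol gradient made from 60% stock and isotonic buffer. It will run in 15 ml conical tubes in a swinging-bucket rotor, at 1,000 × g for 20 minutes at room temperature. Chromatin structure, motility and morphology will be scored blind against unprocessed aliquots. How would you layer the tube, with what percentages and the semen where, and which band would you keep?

The familiar arrangement is semen over two layers with the pellet kept, but that comes from silica colloids, and I would check whether it transfers. Intact, mature sperm pass through the usual colloid layer at about 1.10 g/ml. Iodixanol reaches roughly 1.16 g/ml at only 30%, enough to hold up most of them. It is also a small solute that can enter cells with broken membranes, removing the buoyancy their water provided. A pellet under dense iodixanol could therefore be enriched in the dead sperm you want to lose.

Keeping an interface could fail too, if the lower layer were so dense that it stopped everything. Undiluted stock would do that, acting simply as a cushion. At 30%, permeable cells have a route downward, while a 16% upper layer, about 1.09 g/ml, should admit mature sperm and hold back free droplets, light debris and some immature cells.

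Would loading the semen underneath be better? Flotation keeps dead cells from crossing the collection zone, but it requires mixing your already diluted sample with plenty of stock. Top loading leaves most milk and seminal plasma well above the harvest. Your spin should be adequate over short layers, and its force is tolerable because the wanted cells settle against liquid.

I would put 3 ml of 30% iodixanol in the bottom, made from equal volumes of stock and buffer. Overlay 3 ml of 16%, made from 0.8 ml stock and 2.2 ml buffer, then add 4 ml of extended semen on top. Spin as planned with the brake off, aspirate the upper material, and keep the band at the 16%/30% interface, leaving the lower layer and pellet behind.

I am fairly confident that band will be enriched for viable sperm, and less sure how much chromatin and morphology will improve, since density tracks both indirectly. Because stallions differ, score the discarded fractions alongside it on each horse's first run.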